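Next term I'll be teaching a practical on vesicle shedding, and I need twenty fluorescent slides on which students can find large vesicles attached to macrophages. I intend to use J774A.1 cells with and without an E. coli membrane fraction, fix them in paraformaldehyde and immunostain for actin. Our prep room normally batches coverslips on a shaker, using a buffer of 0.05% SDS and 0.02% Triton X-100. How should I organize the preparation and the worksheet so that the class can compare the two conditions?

The vesicles your students need to see come off these cells in very dilute detergent, even once fixed. Just 0.01% SDS with 0.004% Triton X-100 detaches them and leaves pits behind. Your prep room's buffer is five times that strength, so the class could end up concluding that stimulated cells carry hardly any vesicles.

Give the prep room these instructions, and have them finish one pair of slides before starting the whole batch.

1. Keep the plates off the shaker throughout. Add every liquid slowly at the side of the well, away from the cells.
2. Fix the coverslips in PBS containing 4% paraformaldehyde for 45 minutes at 37 °C, and rinse them gently.
3. Replace the usual buffer with 0.0015% SDS and 0.0006% Triton. To make 20 mL, mix 300 µL of 0.1% SDS and 120 µL of 0.1% Triton with 19.58 mL of PBS.
4. Leave this on for 8 minutes at room temperature, then wash carefully, once, in PBS.
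5. Block with 5% bovine serum and wash. Follow with an hour of primary antibody and an hour of secondary, each in PBS. None of these solutions or washes should contain detergent.
6. Mount with DAPI and inspect the slides on a confocal microscope.

If the first pair is faint, try raising both detergents a little, keeping well short of the detaching strength. Judge internal signal against no-detergent and isotype controls, and confirm by transmitted light that vesicles seen before staining are still there afterward. Then prepare all stimulated and unstimulated slides in exactly the same way.

On the worksheet, ask students to count attached round bodies about 0.5–3 µm across. Explain that even careful staining removes many of them, and have the class record each result under the heading "Minimum vesicles per cell".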